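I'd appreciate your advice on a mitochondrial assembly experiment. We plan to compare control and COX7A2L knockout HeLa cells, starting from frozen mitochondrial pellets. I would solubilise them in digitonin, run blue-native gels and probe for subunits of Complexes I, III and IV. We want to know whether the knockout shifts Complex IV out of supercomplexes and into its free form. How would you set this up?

I would keep your blue-native design. The band that needs a second gel method is free F1 from ATP synthase, which appears in some dodecyl maltoside extracts of frozen mammalian material and can be mistaken for failed assembly. You are measuring digitonin-extracted respiratory supercomplexes, which blue-native PAGE resolves well.

Use the same digitonin-to-protein ratio for both lines and load equal protein. Locate the supercomplexes with your three antibodies, then compare the share of Complex IV in supercomplexes between knockout and control across independent preparations.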